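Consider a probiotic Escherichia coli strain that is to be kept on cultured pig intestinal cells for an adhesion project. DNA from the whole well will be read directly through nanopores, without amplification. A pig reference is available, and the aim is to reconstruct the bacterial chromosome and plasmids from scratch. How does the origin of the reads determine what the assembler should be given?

A native DNA strand passes through the pore still carrying the methyl groups it acquired in its own cell. E. coli has Dam methyltransferase, which puts 6-methyladenine (6mA) at its recognition sites, and mammals lack this enzyme. A read can therefore carry its own evidence of bacterial origin.

Alignment to the host supplies no such evidence, because host reads can also fail to align. For Shigella flexneri in cultured human cells, assembling everything unaligned turns human repeats into false plasmids and entangles the chromosome with the largest plasmid. Assembling just the Dam-marked portion recovers the chromosome and true plasmids, although the chromosome may stay in a few pieces.

Why does the tangle clear? Removal of leftover host reads is one possibility. Another is that selection favours longer, cleaner reads that resolve the bacterium's own repeats, in which case length and quality filtering might untangle it too. The choice of reads need not wait for an answer, since it rests on the assembly they produce.

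The procedure follows from these facts.

1. The mark is in the signal, so basecall with a 6mA model suited to the flow cell and retain the modification tags.
2. Remove reads that align to the pig genome. The rest are only candidates, so their number is not bacterial depth, and random subsampling cannot enrich them.
3. Keep each candidate with 6mA in at least one Dam site in its own sequence, even if most are discarded. No bacterial reference is involved.
4. Assemble the selected reads.
5. The benefit is established for Shigella in human cells with R9.4.1 pores, Guppy, hg38 and Flye, and not for this co-culture. Therefore also assemble all the candidates, with your usual quality filter and identical settings for both jobs.

If selection leaves fewer pig-repeat contigs and a simpler graph, with no bacterial sequence lost, take the selected assembly into the adhesion project.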